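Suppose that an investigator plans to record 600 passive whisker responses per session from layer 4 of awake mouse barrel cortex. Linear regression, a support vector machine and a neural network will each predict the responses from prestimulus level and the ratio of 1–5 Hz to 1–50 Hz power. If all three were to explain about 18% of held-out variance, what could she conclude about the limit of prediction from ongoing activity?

The three methods look like independent tests, yet all sit behind the same act of data reduction, whose rule was taken over from another setting. Methods that share an input share its omissions. Their agreement may show that the input is exhausted, but it cannot show that the original signal is.

In this case the shared reduction is a synchronization ratio devised for anesthetized animals. It sacrifices information in the awake animal, probably because the contrast between quiet and active waking reaches about 20 Hz. Calling 18% a ceiling would attribute a limitation of the analysis to the brain. She could conclude only that these models get about that much from these two numbers.

The conventional band understates predictability in awake barrel cortex, where fitting it typically brings the figure to roughly 27%. That size is a fact about this preparation and could not be deduced from the argument above. She should keep one model and the single layer 4 channel, and vary the numerator. With 30% of each recording withheld, she should test several lower limits beginning at 1 Hz and upper limits from 5 to at least 40 Hz, selecting by five-fold cross-validation on the training trials. A search ending near 10 Hz would usually miss the best band, which is commonly around 1–27 Hz. She should then score both bands on the withheld trials and report each result with its frequency limits.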